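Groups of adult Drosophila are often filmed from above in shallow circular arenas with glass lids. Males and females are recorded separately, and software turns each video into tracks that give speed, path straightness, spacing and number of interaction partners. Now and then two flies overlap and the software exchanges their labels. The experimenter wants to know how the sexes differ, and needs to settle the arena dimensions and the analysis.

Each measured mean is the sex's unconfined behaviour plus a shift caused by the ceiling. Subtracting males from females gives:

Measured difference = unconfined difference + (female shift − male shift).

Identical arenas cancel the last term only if both sexes respond equally. Yet at 2 mm, where flies still walk, female locomotion shifts nearly half again as much as male locomotion relative to 3 mm, probably because females are bigger. Part of the apparent sex difference then comes from the lid.

Now consider what a low lid buys, which is fewer identity swaps. A swap reassigns a stretch of track to another fly. It changes individual totals but largely preserves their sum, and therefore the group mean. Averaging can thus absorb most swap errors, whereas a ceiling shift remains in the average. The procedure follows from this.

1. Give both sexes 3 mm of internal height, without assuming that 2.5 mm is harmless.
2. Put one sex, genotype and treatment in each arena. Keep fly number constant, because encounters increase turning, and use even visible light.
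3. Average each metric over the flies and count each video once. Correct a few videos by hand to confirm that the averages hold. Mixed groups and individual questions still need correction.
4. Report edge and centre separately, since pooling can hide central changes. Divide them where the occupancy peak beside the wall ends.

Support for 3 mm is limited to one strain and does not show that the shifts vanish there. For other heights or unusually large flies, pilot each sex at two heights with independent replicates. For each metric, calculate d = (mean at lower height − mean at greater height) / the larger standard deviation. Regress female d on male d, separately for locomotor and social metrics. A slope far from one suggests unequal sensitivity. Inspect d too, since both sexes may shift: magnitudes near 0.2 are small and those near 0.8 are large.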